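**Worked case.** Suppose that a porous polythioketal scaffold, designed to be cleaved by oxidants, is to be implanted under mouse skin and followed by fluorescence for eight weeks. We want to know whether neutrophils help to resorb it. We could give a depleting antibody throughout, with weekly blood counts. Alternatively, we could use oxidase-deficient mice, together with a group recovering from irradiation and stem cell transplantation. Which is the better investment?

The first design treats a reduced population as an absent one. Wherever an intervention spares some of its targets, those can preserve the function under test. A mouse line used to delete genes in two hindbrain segments, for instance, misses the rear of one, so neurons born there survive and the mutation seems milder than it is.

Here the spared cells would be neutrophils that keep trickling into the scaffold, and continued resorption would be wrongly credited to another lineage. Hyaluronic acid gels degrade almost on schedule after antibody depletion, yet persist without the phagocyte oxidative burst, probably because a few neutrophils supply enough oxidant. For polythioketal this is only a suspicion, but it would leave an unchanged curve uninterpretable.

Choose the second design, since failed slowing by antibody cannot show that neutrophils are dispensable. Compare gp91phox-deficient mice with controls of the same sex and background, remembering that macrophages share the defect. In the irradiated group, include a hydrolysing material, which should be unaffected, and examine scaffolds before and during neutrophil recovery. If neutrophils matter, resorption should stall and then resume as they arrive.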